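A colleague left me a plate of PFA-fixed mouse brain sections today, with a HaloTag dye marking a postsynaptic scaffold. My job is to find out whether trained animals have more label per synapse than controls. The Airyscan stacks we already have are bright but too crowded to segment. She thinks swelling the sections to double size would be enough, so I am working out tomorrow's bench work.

I need trustworthy brightness, and denaturing or digesting the scaffold could wash its dye out. I'll therefore omit softening. After an hour's light anchoring in 0.033 mg/ml acryloyl-X, I'll cast the gel (2.7 M acrylamide, 0.2 M acrylate, 0.2 mg/ml bis-acrylamide). Three hour-long soaks in pure water should then double it, uncracked. I needn't hold it back with PBS, because unsoftened tissue goes no further in this mixture. Not every lab finds water safe, so one spare goes first to check swelling, tears and total signal above background.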